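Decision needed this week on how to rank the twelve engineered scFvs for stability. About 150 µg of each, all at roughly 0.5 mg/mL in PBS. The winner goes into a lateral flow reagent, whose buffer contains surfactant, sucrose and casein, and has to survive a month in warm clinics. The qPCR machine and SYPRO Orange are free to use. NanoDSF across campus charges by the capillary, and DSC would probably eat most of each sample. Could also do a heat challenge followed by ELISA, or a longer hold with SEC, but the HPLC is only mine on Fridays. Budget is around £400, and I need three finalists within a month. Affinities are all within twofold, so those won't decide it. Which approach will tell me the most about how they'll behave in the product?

Use the heat challenge followed by ELISA, in your actual lateral flow buffer. It measures surviving binding in the formulation that matters and needs only micrograms. Surfactant and casein would confound SYPRO Orange, and casein would also obscure nanoDSF and SEC.

In week one, dilute each scFv to about 20 µg/mL in product buffer, heat aliquots for 30 minutes at six temperatures from 40 to 70 °C, then cool and spin. Assay in duplicate against each clone's own unheated control, at a dilution in the linear range, since saturation hides losses.

Start sealed, single-use aliquots of all twelve at 4, 37 and 45 °C on the same day, with preservative, and test at one, two and three weeks. Let this hold decide the ranking, because a brief challenge can miss slow aggregation. If the product is dried or conjugated to particles, hold the leading clones in that form too.

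SYPRO Orange in PBS is a worthwhile free cross-check at about 10 µg per clone, but melting temperature should only break ties. Even mild surfactants can lower it, probably by binding hydrophobic surfaces exposed on unfolding, so PBS values may overstate your margin in a warm clinic. The effect varies in size and direction between proteins and surfactants, so check by repeating the heat challenge on your leading clones with and without surfactant.

Use one Friday for SEC on the best four or five in PBS, as scFv dimers can flatter an ELISA through avidity. Skip DSC and nanoDSF, and spend the £400 on antigen, plates and strips.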